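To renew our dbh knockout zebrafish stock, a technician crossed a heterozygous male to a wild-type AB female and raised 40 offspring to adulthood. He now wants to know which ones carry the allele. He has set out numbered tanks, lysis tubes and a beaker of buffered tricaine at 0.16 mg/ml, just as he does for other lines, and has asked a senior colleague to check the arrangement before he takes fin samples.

The reviewer began with the parents, because they determine whether this line needs special anesthesia. Adults with two null copies of dbh often die after 0.16 mg/ml tricaine, and any untyped group that could include them should receive 0.08 mg/ml throughout. Here the mother was wild type, so every offspring has at least one working copy. No such trouble has been reported in heterozygotes. Halving the dose would only slow induction, and she approved the setup as it stood.

1. Use the ordinary bath. For 200 ml at 0.16 mg/ml, the volume of 4 mg/ml buffered stock is 0.16 × 200/4, or 8 ml, added to 192 ml of system water.
2. Net one fish into the beaker. Wait for it to tip over and stop responding to a gentle pinch of the tail, and confirm that the gill covers are moving rhythmically.
3. Remove a small piece from the end of the caudal fin with a clean blade, and put it in the tube that matches the fish's tank number. Clean the tools between animals so that DNA does not carry over.
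4. Return the fish promptly to fresh system water and watch until it swims properly. Irrigate the gills if its breathing becomes irregular. Inspect all the tanks before leaving and again the next day.
5. Run the genotyping assay with a known carrier, a known wild type and a no-template control. Around half of the fish, or about 20, should be carriers. An apparent homozygote would call for repeating the assay and checking the parentage.
6. Keep the carriers as breeding stock. They are the better way to hold the line, as homozygous adults are sometimes lost during or after spawning.

She also had him write both parents' genotypes on the tank label, so that the next person to sample these fish can choose the dose just as easily.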